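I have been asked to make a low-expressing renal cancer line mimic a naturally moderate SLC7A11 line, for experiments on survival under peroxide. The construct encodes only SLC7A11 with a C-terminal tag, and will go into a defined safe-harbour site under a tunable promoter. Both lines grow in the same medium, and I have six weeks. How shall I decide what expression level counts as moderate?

Most people would first worry about the insertion disrupting a gene, but the defined site takes care of that. I am more struck that the protein cannot work unaided, and that I am adding none of its helper. If a helper already has other customers, the amount I supply will overstate the work that gets done. I remember that an electrode can pass ample charge yet form almost no gel around bacteria, probably because the cells consume the scarce oxidant meant to crosslink it.

My helper is SLC3A2, needed for the trip to the plasma membrane, and its other customers are amino acid transporters. A whole-cell band, like charge, counts the productive and unproductive alike. Matching it would probably leave me under target, and I might decide that moderate uptake offers no protection.

Even at moderate expression, added SLC7A11 tends to bring in less cystine per unit of protein than the endogenous transporter, with competition the probable cause. So I will define moderate by uptake. I will set up several levels, some clearly above the reference band, and assay them unstressed beside the parent and reference. Each well of a 12-well plate gets 5 µM cystine with 0.04 µCi of [14C]cystine, for a time in the linear range, with erastin checking specificity. Two- to fivefold over the parent is a guide, but my own reference sets the target. I will keep the level that hits it, even if its band looks excessive.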